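A microscopist whose antibody stains well across a cell naturally assumes that unstained structures lack the protein. Yet an antibody can miss its target inside small nuclear bodies, even when a fluorescent tag shows it there. Possibly the binding site is covered, or the antibody cannot get in.

A chemist likewise expects excess protein to fill the ligands on a nanoparticle. But when a few ligands sit on tethers no longer than the surrounding polymer coat, most particles can stay empty, probably because neighbouring chains bury them. In both cases, binding reports only what can be reached.

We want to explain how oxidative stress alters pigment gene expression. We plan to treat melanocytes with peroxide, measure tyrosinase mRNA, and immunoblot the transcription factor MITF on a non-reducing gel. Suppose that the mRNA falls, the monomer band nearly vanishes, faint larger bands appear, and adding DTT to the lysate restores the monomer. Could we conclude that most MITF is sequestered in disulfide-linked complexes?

The conclusion relies on a probe recognising two chemical states equally well. Whichever state conceals the binding site will seem scarce. The monomer position is our unstained nuclear body, and an unidentified oxidative modification probably does what the polymer coat does. Crediting all the missing signal to the upper bands would inflate the complexes, and build a sequestration model on a minority of the protein.

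So we could not. Although the evidence is qualitative, most MITF can remain at monomer size, undetected until reduced. Recovery in the tube decides nothing, since DTT both releases complexes and restores detection. Use a diagonal gel, which records size before reduction. Block thiols before lysis with 100 mM N-ethylmaleimide for five minutes, run a non-reducing lane, and soak it in 500 mM DTT at 65 °C for 15 minutes. Run it sideways into a second gel and blot. With D the monomer spot on the diagonal and C the spots released from larger species, the complexed fraction is roughly C/(C + D).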